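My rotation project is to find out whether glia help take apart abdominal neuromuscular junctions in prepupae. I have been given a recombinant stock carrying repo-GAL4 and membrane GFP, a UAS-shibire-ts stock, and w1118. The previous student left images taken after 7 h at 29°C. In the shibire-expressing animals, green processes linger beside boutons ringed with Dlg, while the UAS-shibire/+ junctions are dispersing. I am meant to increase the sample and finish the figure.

Before dissecting more of the same, I need to see what the GFP recombinant does when crossed to plain w1118. Stocks carrying repo-GAL4 can hold around 50 to 70 percent of junctions intact at this stage without any shibire. A clean UAS control cannot expose that. The lingering green processes do not settle it either, because glia can also persist at arrested junctions in driver-only animals.

That cross goes into my first batch, beside recombinant × shibire and shibire × w1118. I will keep the vials at 18°C, shift white prepupae together, and examine muscle 4 in A3. Continuous Dlg around boutons without filopodia will count as postsynaptic arrest. The figure will show all three genotypes and how far the experimental proportion exceeds the higher control, with an interval from resampling animals.

The expected range has little independent confirmation, so I will use only the baseline I measure. If it is high, extra dissections will not create room for a larger effect. I will therefore also test Gliotactin-GAL4 alone as a possible replacement.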